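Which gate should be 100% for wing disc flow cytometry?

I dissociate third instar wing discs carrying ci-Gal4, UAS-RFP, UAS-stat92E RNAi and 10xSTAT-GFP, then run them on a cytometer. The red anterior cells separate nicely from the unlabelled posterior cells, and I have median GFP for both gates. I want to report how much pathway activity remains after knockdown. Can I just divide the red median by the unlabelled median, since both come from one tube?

Best answer: Neither gate in that tube is 100%. You need a second tube, from control larvae.

JAK/STAT signalling restricts expression of its own secreted ligand, Unpaired (Upd). Your red cells lost that restraint and made extra Upd while the disc was intact. They could barely respond, but their posterior neighbours could, and the resulting GFP survives dissociation. Your denominator is therefore likely to be inflated, making the knockdown look too good.

Run driver, RFP and reporter discs without the hairpin, matching age and instrument settings. Subtract autofluorescence and calculate:

- Anterior activity = knockdown red median / control red median.
- Posterior activity = knockdown unlabelled median / control unlabelled median.

Expect the first below one and the second above it. The size and reach of the rise are not established, and a median can miss a local response, so inspect the histograms too.

If you need undisturbed neighbours, switch to dominant-negative Domeless (Dome). This receptor lacks its intracellular domain and traps Upd, although it may inhibit less strongly. Switching to dome RNAi would still let ligand escape.

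Keep some discs intact to confirm the explanation:

1. Follow upd by in situ hybridization from early to late third instar. It should stay strong and broad anteriorly while controls resolve into five hinge spots. Check separately whether stat92E mutant clones retain it in the pouch. Neither result proves direct repression.
2. Look posteriorly for reduced mirror and ectopic Nubbin, because the extra signal can turn notum into wing.
3. Compare dome RNAi with and without the trap, using a hairpin against the deleted intracellular region. Ectopic wings should vanish if escaping ligand causes them.

Don't add a posterior driver as a reciprocal control. Those cells need JAK/STAT to survive and cycle in the presence of Engrailed, so you would lose much of that population.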